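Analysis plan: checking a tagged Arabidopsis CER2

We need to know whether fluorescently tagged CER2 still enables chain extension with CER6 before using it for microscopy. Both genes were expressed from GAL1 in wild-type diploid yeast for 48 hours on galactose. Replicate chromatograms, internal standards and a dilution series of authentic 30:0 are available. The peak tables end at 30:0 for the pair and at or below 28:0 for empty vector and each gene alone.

We will make the usual comparison of the pair against its three controls, using the existing galactose cultures. Induction conditions become a concern when amounts rise without a longer product, because extension may then emerge only with GPD, glucose and 72 hours. Here the pair already makes a longer product, so no repeat is needed for our question. We will verify the 30:0 peak against the standard, check that traces would be detectable in controls, and report abundance separately from length. If those checks hold, we will accept that the tagged protein supports extension in yeast.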